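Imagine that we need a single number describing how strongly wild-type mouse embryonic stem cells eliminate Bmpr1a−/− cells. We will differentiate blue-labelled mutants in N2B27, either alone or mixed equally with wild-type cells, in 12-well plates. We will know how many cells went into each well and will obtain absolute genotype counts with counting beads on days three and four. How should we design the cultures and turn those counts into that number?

Each final count arises from the number of mutants seeded, their own growth and survival, and any further loss caused by wild-type neighbours.

Let N be the total seeded per well and G(N) the mutants' fold expansion alone. A monoculture then ends with M = N × G(N) mutants.

An equal mixture starts with N/2 mutants. Let S(N) be the factor by which wild-type neighbours change their yield. The mixture ends with C = (N/2) × G(N) × S(N) mutants.

Dividing each final count by its seeded mutant number, and taking the ratio, gives

S(N) = [C/(N/2)] / (M/N) = 2C/M.

A value below one indicates elimination. G cancels only when the cultures share the same total density and feeding, which is why the controls must match.

Crucially, S still depends on N. One might expect more cells to mean harsher competition, but in this pair crowding weakens elimination and pushes S towards one. Even a perfectly controlled dense experiment can therefore miss competition. Proline depletion might account for this, as might signals from crowded cells, but neither is established. Results also differ between labs, so we must measure the dependence ourselves.

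The procedure follows from this.

1. Begin at N = 80,000, or 40,000 of each genotype, which works but is not a proven optimum.
2. Include N = 40,000, 160,000 and 320,000, with triplicate mixtures and monocultures at all four totals.
3. Change the N2B27 daily everywhere, without adding proline, since an extra 0.5 mM kills even wild-type cells alone.
4. Count on days three and four, as competition only emerges from day three.
5. Calculate S for each density and day, and plot it against N.

The plot reveals whether crowding weakens elimination, but cannot reveal why. If S is near one throughout, we check differentiation, medium and a known loser. If it stays low or falls, we keep a working density. If it rises, we choose a lower density with healthy monocultures and report S together with that density.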